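An inhibition curve that flattens at 35% never reaches 50%, however much antibody is added. An HIV antibody behaving this way is scored inactive under the usual half-inhibition rule, so researchers may wrongly credit other specificities for its donor's plasma activity. A rigid criterion hides a real class, and invites a biological story to explain the gap.

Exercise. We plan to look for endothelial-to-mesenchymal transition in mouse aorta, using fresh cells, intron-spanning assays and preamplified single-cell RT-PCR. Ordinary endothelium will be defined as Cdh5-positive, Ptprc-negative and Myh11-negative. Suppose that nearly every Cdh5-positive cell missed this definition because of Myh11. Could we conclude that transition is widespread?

Solution. The definition reduces a graded measurement to pass or fail, so genuine members just across the line are all misclassified. Zero Myh11 corresponds to half-inhibition, and transition to the needless extra specificities. Otherwise normal-looking aortic endothelial cells can all contain slight Myh11. Support for this is limited, and the RNA's origin is unknown. We would undercount ordinary endothelium and claim a transition that these data cannot establish.

Whereas the antibody's bar must be lowered, ours must allow more signal. Measure Myh11 in smooth muscle from the same tissue, and divide the populations halfway between their median Cts if a clear gap exists. Count Cdh5-positive cells with weak or undetected Myh11 as endothelial when they also express Gpr116 and Eltd1 with little or no Lgr6 and Mrgprf. Where both gene sets are strong, suspect a doublet first.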